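Whenever a treatment acts on the machinery of a readout, the readout can change without a matching change in the process of interest.

Consider a luciferase sensor that glows when cells make a polymer in response to DNA damage. Peroxide induces the polymer, yet conventional doses suppress the glow, possibly by oxidative interference. The chemical chosen to produce the response thus conceals it.

**Exercise**

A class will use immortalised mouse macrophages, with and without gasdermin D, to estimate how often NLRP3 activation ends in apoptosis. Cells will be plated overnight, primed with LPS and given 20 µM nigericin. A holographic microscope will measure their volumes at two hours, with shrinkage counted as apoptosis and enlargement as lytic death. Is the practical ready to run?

**Solution**

Volume, like the sensor's glow, is an indirect signal that the stimulus might reach by a second path. Nigericin is an ionophore, and water follows ions. In primary gasdermin D-deficient macrophages it can produce swelling despite active apoptotic caspases, probably for this reason. If the cell line behaves alike, the class will underestimate apoptosis. That remains a suspicion, especially as reports on primary cells disagree.

Whereas the sensor is rescued by less peroxide, the better-supported remedy here is a different trigger. Pilot 5 mM ATP beside nigericin in both genotypes, including ATP wells with NLRP3 inhibited. Add a caspase-3/7 substrate and 0.1 µg/mL propidium iodide two hours beforehand, using parallel wells on a fluorescence instrument if necessary. Substrate signal also appears in pyroptosis, so require a clear lead over propidium iodide.

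Blot for cleaved caspase-3 and caspase-8 as well. Strong cleavage in swollen, nigericin-treated knockouts would indicate that volume misleads. Adopt ATP if its shrinkage and signal timing agree.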